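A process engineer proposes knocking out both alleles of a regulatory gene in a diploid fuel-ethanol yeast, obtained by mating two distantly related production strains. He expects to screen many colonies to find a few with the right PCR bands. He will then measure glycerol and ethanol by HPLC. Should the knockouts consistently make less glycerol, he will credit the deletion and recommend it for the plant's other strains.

Consistent HPLC readings would not be enough to justify that recommendation. This yeast carries different alleles at many loci, and a clone that lost one version of most of a chromosome would still give the right bands. Its glycerol output could reflect any of those changes. Scarce nulls with such loss of heterozygosity are known at *KSR1* in SC5314-derived *Candida albicans*, so he should look for it here.

I would add two stages before fermentation. The first is a quick marker panel, covering heterozygous sites close to the gene and across both arms, run on the parent, every knockout and unscreened clones from the same editing procedure. Loss in those controls would suggest trying a different procedure or picking more colonies.

The second is sequencing of the finalists and their immediate parent. He should map the alternate share of reads at parental heterozygous sites, flagging tracts that go from roughly half to none or all. For each 500-base window, 2 × mean depth / median nuclear depth shows whether a copy is missing.

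I would approve the fermentations only for knockouts with intact parental heterozygosity and no other worrying changes.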